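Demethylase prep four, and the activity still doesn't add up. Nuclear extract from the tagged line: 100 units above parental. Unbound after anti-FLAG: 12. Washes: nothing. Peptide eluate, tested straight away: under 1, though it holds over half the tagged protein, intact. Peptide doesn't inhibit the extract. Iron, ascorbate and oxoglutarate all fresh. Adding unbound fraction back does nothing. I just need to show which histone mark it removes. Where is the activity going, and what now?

My best bet is that the activity is either still on the beads or lost during elution, so assay the beads, the one fraction you haven't tested. About 88 units left the extract and never reappeared. Eluting over half the protein doesn't mean you eluted the active half: a small active population, perhaps in a complex or bound through several tags, could resist peptide while inactive protein comes off. A fragile enzyme may also work on resin but lose activity on release, despite looking intact.

Next prep, split the washed resin and assay it before and after elution, alongside matched amounts of input, eluate and parental-line beads. Do this straight after washing, in case bound activity fades in the cold. If the eluted beads are active, the enzyme never left. If they're active only beforehand, elution is killing it. Either way, you can do the experiment on the resin. If neither is active, capture or washing probably damaged the enzyme or removed a partner. The failed add-back argues against a partner in the unbound fraction, but one could be in the washes. In that case try brief washes at 100 to 150 mM salt without EDTA, and add back concentrated wash.

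To identify the mark, mix 10 to 20 µL of fresh, uneluted beads with 2 to 5 µg of bulk histones in 50 mM HEPES pH 7.5, 50 µM ferrous iron, 1 mM oxoglutarate and 2 mM ascorbate. Shake at 37°C and stop separate reactions at 0, 30 and 120 minutes, adding sample buffer directly because histones stick to resin. Then blot for methylated H3K4, H3K9, H3K27, H3K36 and H4K20 against total histone, trying nucleosomes if free histones don't respond. Antibody light chain runs near 25 kDa, so cut the membrane below it.

Use parental beads, a reaction with N-oxalylglycine and ideally a catalytic mutant as the controls, with the mutant excluding a co-purifying demethylase. You can confirm a hit on the matching peptide by mass spectrometry, looking for 14 Da lost per methyl group.

If the beads stay inactive, compare tagged, mutant and parental extracts on a panel of methylated peptides, backed by staining for the mark in overexpressing cells. Neither needs purified enzyme.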